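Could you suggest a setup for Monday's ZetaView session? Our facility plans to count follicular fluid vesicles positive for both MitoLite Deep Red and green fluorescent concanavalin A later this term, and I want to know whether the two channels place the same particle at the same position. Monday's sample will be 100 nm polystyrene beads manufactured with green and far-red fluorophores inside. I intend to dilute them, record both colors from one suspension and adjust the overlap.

Go ahead with the ordinary bead alignment. Preparation order matters when MitoLite and concanavalin A are used to stain purified vesicles from follicular fluid or JAr cell medium. Incubating those with both dyes at once leaves little or no MitoLite signal in particle tracking, so they need MitoLite first and the lectin afterward. Your beads already contain their fluorophores, and with no dye to add, there is no order to choose.

1. Flush the cell and confirm that the diluent is essentially free of particles.
2. Resuspend the beads and dilute them into the instrument's recommended counting range.
3. Focus in scatter, then set each fluorescence channel to show individual beads without saturation.
4. Record both colors and follow the manufacturer's alignment routine.
5. Load a fresh portion and confirm that the matching of green and far-red particles meets the instrument's specification.

Each bead carries both colors, so poor overlap would send you to the alignment, drift or detection settings. Use the single suspension as planned, and save the settings once the channels agree.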